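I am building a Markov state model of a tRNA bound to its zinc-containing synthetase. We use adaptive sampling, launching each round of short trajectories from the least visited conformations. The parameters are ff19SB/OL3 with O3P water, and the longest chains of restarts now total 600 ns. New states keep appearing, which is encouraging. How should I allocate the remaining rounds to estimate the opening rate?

Adaptive trajectories accumulate wherever the structure looks unfamiliar, and a protein coming apart supplies unfamiliar structures endlessly. Your parameter combination can erode a bound protein's fold over a few hundred nanoseconds, so the restarts may be selecting damage. That behavior is known from few complexes, so pause and diagnose yours.

First, trace each lineage and plot backbone RMSD for the enzyme apart from the tRNA. A wide protein distribution around 7 Å is worrying, whereas a narrow shift may be relaxation. Inspect residue fluctuations, zinc coordination distances and principal component loadings. View the new states to distinguish intact domains opening from loops, tails or the zinc site unraveling.

Next, reseed from the experimental coordinates with zinc bonded, using fixed-charge water. Run ff19SB/OL3 with OPC alongside ff14SB/OL3 with SPC/E, starting with about four 500 ns replicas each. Score enzyme-tRNA and tRNA tertiary contacts in every subsequent round, because OPC can also lose these as lineages approach microseconds.

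Estimate rates separately for each setup, and withhold any rate whose open state is merely a damaged structure.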